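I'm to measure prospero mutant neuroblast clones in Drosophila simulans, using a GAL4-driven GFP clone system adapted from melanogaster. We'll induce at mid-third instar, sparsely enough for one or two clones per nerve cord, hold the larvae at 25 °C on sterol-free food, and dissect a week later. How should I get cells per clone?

Merging clones would be the usual worry, but induction this sparse makes that unlikely. More troubling is that I must recognise cells long after they may have stopped growing. Cells whose state changes can stop displaying a label, and so drop out of a census. Brain microglia lacking the actin regulator Arp2/3 show a similar pattern: for unknown reasons, some lose much of the surface marker used to collect them.

If my neuroblasts go dim, I'll mistake arrest for shrinkage. In simulans that's only a suspicion. But in melanogaster larvae kept from pupariating, late prospero clones turn quiescent-like within about a week, and many cells lose GFP while keeping the neuroblast protein Miranda.

So I'll confirm that the Miranda antibody works here and that uninduced cords lack clusters. Then I'll count every cell in each contiguous cluster of surplus Miranda-positive cells, at days three and seven, scoring GFP afterwards. A falling green fraction would confirm the suspicion.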